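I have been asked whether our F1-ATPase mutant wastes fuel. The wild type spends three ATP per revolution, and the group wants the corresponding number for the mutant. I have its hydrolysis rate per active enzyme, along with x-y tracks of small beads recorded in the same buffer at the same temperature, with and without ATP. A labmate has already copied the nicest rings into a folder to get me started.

ATP per turn is hydrolysis rate divided by rotation rate, so my denominator must represent the whole active population. That folder may not. Many real rotors look like blobs, and tidy rings can be the slow ones. If my speed were a fifth too low, a true ratio of 3 would become 3.75, and I would report waste that does not exist. Unwrapping angles for the blobs would inflate the ratio too, since false center crossings lose turns.

I'll return to the full set, removing pairs and tracks that hop between beads. From the two-sided power spectrum of x + iy, I'll take forward power F and reverse power R, then calculate sum(F − R)/sum(F + R) above the drift band. I'll start by requiring 0.15 overall and 0.2 during spinning, tightening until the ATP-free beads almost all fail. Each speed will be the center of a Gaussian fitted to F − R during spinning, covering at least 80% of its area. Their mean is my denominator. Comparing spectral speeds inside and outside the folder will show whether selection mattered here.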